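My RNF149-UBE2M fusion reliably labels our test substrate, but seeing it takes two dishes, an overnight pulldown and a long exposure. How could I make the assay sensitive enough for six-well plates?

I'd put a HiBiT tag on the substrate, capture biotinylated NEDD8 conjugates, and read luminescence directly from the beads. One well has roughly a twelfth of the area of two 10 cm dishes, and changing detection is your best chance of covering that gap.

1. Tag a substrate terminus that isn't needed for targeting or recognition. HiBiT contains lysines, so a luminal position, if available, avoids adding artificial acceptors. Confirm the shifted band once by blot.

2. Use AviTag-NEDD8 with BirA and 50 µM biotin, harvesting 24 to 48 hours after transfection. Wash the cells three times, since free biotin competes for the beads.

3. Preserve the conjugate by lysing directly in 100 µl of 1% SDS with 20 mM NEM and 2 mM 1,10-phenanthroline. Warm at 37 to 50 °C if the substrate is a membrane protein, dilute tenfold into Triton buffer, and sonicate or use nuclease to clear the viscosity.

4. Save 2% as input and bind the rest to 10 to 15 µl of magnetic streptavidin beads for an hour. Wash with 1% SDS, then high salt, then SDS-free buffer, because residual SDS inhibits the luciferase. Change tubes at the last wash to leave adsorbed substrate behind.

5. Add LgBiT and luciferase substrate, read in a white plate, and normalise to input. Include catalytically dead UBE2M (C111S) and a sample without tagged NEDD8, since sticky unmodified substrate will set your detection limit.

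First, test a twofold dilution series of one large lysate down to half a well's worth. About fivefold over the dead control at one well would be comfortable. If signal is low, try four hours of 100 nM bafilomycin or 10 µM MG132, though MG132 can increase nonspecific neddylation.

If the substrate must stay untagged, use the same lysis and capture, load the entire eluate in one narrow lane, and use femtogram-grade ECL. You may still need to pool two wells.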